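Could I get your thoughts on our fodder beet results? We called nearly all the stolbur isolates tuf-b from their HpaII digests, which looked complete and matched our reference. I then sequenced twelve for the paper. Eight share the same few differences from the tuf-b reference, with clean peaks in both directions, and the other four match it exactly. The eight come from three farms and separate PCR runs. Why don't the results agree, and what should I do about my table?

Both results are probably right, and your eight are most likely tuf-d, a type that can dominate in beet and looks like tuf-b with HpaII. It takes TaiI or sequencing to tell them apart. The digest only detects changes that create or destroy its sites, or noticeably alter fragment length, so substitutions elsewhere still give a tuf-b pattern. Identical changes in clean reads from both strands, across three farms and separate runs, make polymerase or sequencing error very unlikely.

Trim the primers and digest the sequences in silico with HpaII and TaiI, to confirm that they predict the pattern you saw and that TaiI separates them. Translate them to check the reading frame, then search GenBank and align them with tuf-a, tuf-b1, tuf-b2 and tuf-d. Check which subtype your reference is. An exact match to a published type gives you the name. If there is none, call it a variant with a tuf-b HpaII profile and sequence stamp and 16S from a few isolates to place it. Tuf-d normally goes with stamp genotype STOL, so recheck any other pairing.

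In the table, relabel the existing column "HpaII profile" and add another for final tuf type. Enter four as identical to the reference, eight as tuf-d if confirmed and the rest as unresolved for now. Those remaining isolates could be either, and eight of twelve is too small a sample for a reliable frequency. Give the differing positions and the reference accession in a footnote, deposit a sequence of each type, and revisit any claim about bindweed as the source that rests on the HpaII digest alone.

To resolve the rest, digest with TaiI at 65°C and run on 8% polyacrylamide beside sequenced isolates of each type amplified with the same primers. Validate this on the twelve known samples first. If the variant is not tuf-d, look in your alignment for another enzyme that cuts the two types differently. For a small set, sequencing the remaining products is simplest, and one read will do if it covers the differences cleanly. Leftover PCR product will serve for either approach.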